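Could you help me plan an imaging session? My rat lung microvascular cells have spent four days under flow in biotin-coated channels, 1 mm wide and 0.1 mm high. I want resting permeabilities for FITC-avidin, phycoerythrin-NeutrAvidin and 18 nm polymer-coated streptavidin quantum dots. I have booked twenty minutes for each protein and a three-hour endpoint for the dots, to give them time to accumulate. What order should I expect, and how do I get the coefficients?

Permeability falls with size only among tracers that cross by the same route, and yours probably use two. The proteins pass through junctions, whereas these dots appear to cross the broad cell bodies. Expect the dots to lead, at perhaps four times the avidin value, with phycoerythrin-NeutrAvidin last. That expectation rests on one cell type and dot formulation, so test it as you go.

Replace the three-hour endpoint with the same short time course for all three. First check in cell-free channels that fluorescence is linear and binding capacity is ample. Perfuse about 0.1 µM tracer in 1% albumin and record luminal intensity I₀. Every two minutes for twenty minutes, flush briefly and measure captured intensity I in that segment. Then P = (dI/dt)(V/A)/I₀, where your volume-to-area ratio is about 0.0045 cm.

Afterward, add 10 nM platelet-activating factor to bring out protein leak sites, and overlay everything on borders and nuclei. Look for proteins at junctions and dots spread across cell bodies. Report the dot value as apparent until a biotin-free channel shows that the signal depends on capture.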